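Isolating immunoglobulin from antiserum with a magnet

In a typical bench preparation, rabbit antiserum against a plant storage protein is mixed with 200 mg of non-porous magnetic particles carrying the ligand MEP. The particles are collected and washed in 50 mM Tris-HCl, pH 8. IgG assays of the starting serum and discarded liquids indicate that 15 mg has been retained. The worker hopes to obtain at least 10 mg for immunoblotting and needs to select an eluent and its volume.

Two choices largely govern the yield: the acetate concentration and the mass of particles per milliliter. Although acid releases protein from MEP through charge repulsion, the 50 mM acetate used on columns may recover less than a fifth from a concentrated suspension. Taking a dilute buffer below pH 4 may bring no improvement.

Disperse the particles thoroughly in 10 mL of 0.5 M acetate, made from about 0.08 M sodium acetate and 0.42 M acetic acid and adjusted to pH 4. Mix for ten minutes and collect the supernatant. At this density of 20 mg/mL, expect roughly three quarters of the bound IgG, or about 11 mg. With a third of the volume, about half would stay behind. A second elution adds yield but dilutes the product.

Stronger buffer also releases more contaminants, so measure IgG specifically, divide by the 15 mg bound, and inspect albumin by SDS-PAGE. Reports from different laboratories are not consistent. Verify the effect on small portions across 0.05–1 M acetate, and select the lowest strength that reaches the target.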